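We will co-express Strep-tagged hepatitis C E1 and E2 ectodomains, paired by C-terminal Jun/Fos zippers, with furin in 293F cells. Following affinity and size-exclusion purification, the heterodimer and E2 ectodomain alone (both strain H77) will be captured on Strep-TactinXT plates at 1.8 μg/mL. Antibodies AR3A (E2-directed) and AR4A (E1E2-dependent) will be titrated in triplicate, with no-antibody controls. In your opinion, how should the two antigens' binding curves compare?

AR3A recognises a conformational epitope on E2 that overlaps the CD81-binding site and does not need E1. AR4A requires properly assembled E1E2.

The main question is whether the ectodomains can assemble without their transmembrane segments, which normally help pair them. Here the Jun/Fos zipper supplies that pairing, furin supports cleavage into separate subunits, and size exclusion removes aggregates and much of the unpaired material. Capture through the tag also avoids the distortion caused by coating directly on plastic. The AR4A epitope should therefore be present. Equal masses supply somewhat more moles of E2 alone, but this would mainly affect plateau height and could not produce an all-or-none difference.

I expect AR3A to give strong, saturating curves on both antigens, with broadly similar half-maximal concentrations. AR4A should give a clear, saturating curve on the heterodimer, while staying at or near the no-antibody background on E2 alone.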